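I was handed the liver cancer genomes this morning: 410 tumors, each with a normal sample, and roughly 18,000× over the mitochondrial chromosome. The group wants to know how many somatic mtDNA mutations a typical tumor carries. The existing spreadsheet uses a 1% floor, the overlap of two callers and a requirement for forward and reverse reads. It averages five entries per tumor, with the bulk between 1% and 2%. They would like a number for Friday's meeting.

The natural first move is to average the spreadsheet, reason that 180 supporting reads cannot be chance, and suggest that still more mutations lie under the floor. But those reads only rule out sampling noise. A reproducible error could fool both callers, show up in both directions, and pass as somatic by reaching 1.2% in the tumor and 0.8% in the normal. I would expect something like one or two mutations per tumor above 5%, depending on tissue. Five, mostly at the floor, could be a severalfold overcount.

So the threshold comes first. I'll make a benchmark from calls shared by both callers, over 5% in tumor and under 1% in normal, with a minimum of two reads per strand, leaving out 513–525 and 3105–3109. I'll draw its trinucleotide spectrum for each strand, looking for the usual C>T on heavy and T>C on light. The control region gets its own panel because it runs the opposite way.

Next comes the comparison that decides Friday's number. I'll draw the same panels for 3–5%, 2–3% and 1–2%, and see whether asymmetry weakens and transversions grow as I go down. T>G is the main suspect, so checking C>A damage alone won't do.

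If T>G makes up p of a bin and r of the benchmark, at least about (p − r)/(1 − r) of that bin is false. That is rough, since it assumes genuine mutations look alike at every level.

I'll stay at 5% unless each bin I would add matches the benchmark. Support for that default is narrow and the artifact's cause is unknown, so our pipeline may behave differently. Afterward I'll compare our burden and repeatedly hit sites with independent liver cohorts.

The slide will give the count with its threshold. Odd-looking bins will be marked unresolved, with no projection below them and no claim that low-level mutations are rare. If the group cares about those, we need new, error-corrected libraries for a subset.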